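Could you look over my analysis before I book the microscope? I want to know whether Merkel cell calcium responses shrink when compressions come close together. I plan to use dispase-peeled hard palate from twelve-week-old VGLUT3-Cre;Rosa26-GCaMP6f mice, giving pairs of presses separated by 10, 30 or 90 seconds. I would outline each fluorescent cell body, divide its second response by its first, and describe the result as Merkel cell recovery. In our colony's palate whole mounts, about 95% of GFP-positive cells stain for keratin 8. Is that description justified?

Yes, you can call these Merkel cell responses. I would object if you were using Atoh1-CreERT2 with this reporter, since most of its palatal label lies in other cells that can also react to compression. I would also object to including scattered gingival cells, most of which lack keratin 8 even with your driver. But you are recording single VGLUT3-Cre-labeled cells in hard palate, where nearly all are Merkel cells, and your colony already clears the 90% staining mark.

Carry on with your outlines, which should enclose cell bodies roughly 9–12 µm across and leave out any labeled nerve fibers. Subtract background and express fluorescence as (F − F₀)/F₀, where F₀ is the resting value before the pair. Drop cells whose signal never comes back down. Measure each response from the level just before its own press, then calculate your second-to-first ratio for cells that respond to the first press.

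Vary the order of the intervals and summarize the ratios by mouse. Book the microscope and run the experiment as designed.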